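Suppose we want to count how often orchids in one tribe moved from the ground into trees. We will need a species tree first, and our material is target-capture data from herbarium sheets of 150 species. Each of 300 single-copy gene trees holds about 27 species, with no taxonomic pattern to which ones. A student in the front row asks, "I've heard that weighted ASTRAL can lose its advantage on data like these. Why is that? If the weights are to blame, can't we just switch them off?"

Nobody knows why. In simulations with noisy gene trees and much incomplete lineage sorting, hybrid weighted ASTRAL is more accurate than unweighted ASTRAL-III when genes randomly lack 20–60% of species, and somewhat less accurate when they lack 80%. But those programs differ in how they search as well as in whether they weight, so we cannot pin the reversal on the weights. Indeed, weighting does not backfire at that level in another method, ASTRID.

So we won't stake the orchids on flipping one switch. Nor will we simply retreat to ASTRAL-III. Once absences pass 90%, it can miss nearly a third of the branches, largely because good splits never enter its search.

Here is what we will do. First, calculate the missing fraction for each gene, which is one minus the species present divided by the total. Ours is typically 1 − 27/150, or 82%, and the gaps are scattered. That puts us in the range, from roughly 80% upward, that calls for three programs.

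Second, run Asteroid, ASTRAL-III and unweighted ASTER, the newer ASTRAL. Feed them the original gene trees. Annotating supports in IQ-TREE resolves polytomies, which can introduce false branches.

Third, compare the results. If all three match, we have our tree.

Fourth, if they differ, add Asteroid's splits to ASTRAL-III's search and run it again on the same genes. Look at the quartet score, which measures agreement with the four-species relationships in the gene trees. If it goes up, the first search was too narrow, and we adopt the rerun. Whether it goes up or not, we mark any clades still in dispute as uncertain.

Only then do we map growth habit. Our choice is the three-program comparison, and any move into the canopy that depends on a disputed clade gets reported as uncertain too.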